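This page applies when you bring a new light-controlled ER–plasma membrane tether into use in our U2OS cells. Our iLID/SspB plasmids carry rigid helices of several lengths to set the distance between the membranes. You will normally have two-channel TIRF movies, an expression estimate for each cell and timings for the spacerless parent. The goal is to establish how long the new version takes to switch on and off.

The usual shortcut is to borrow the parent's timings, which fails because spacer length changes persistence as well as distance. Expect longer helices to give quicker formation, bigger contacts, slower release and a higher residual, even though effective concentration suggests weaker holding.

1. Compare equally expressing cells under identical light. High expression imitates a long spacer, and brighter light accelerates both phases.
2. Measure area fraction from the plasma membrane partner after top-hat filtering and Otsu thresholding, omitting pre-existing intracellular puncta. ER structures can pass for contacts, and raw intensity depends on the gap.
3. Fit the rise to A₀ + ΔA(1 − exp(−k_on·t)) and the fall to P + (A_peak − P)exp(−k_off·t). Leave P free, because forcing it to baseline A₀ hides incomplete recovery.
4. Log each ln2/k and (P − A₀)/(A_peak − A₀), since speed and completeness both matter for reuse.
5. Keep filming with non-activating light to confirm the plateau, because a slow decline can look flat.

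This trend is known for only a few rigid lengths. Characterize flexible or extra-long linkers from scratch.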